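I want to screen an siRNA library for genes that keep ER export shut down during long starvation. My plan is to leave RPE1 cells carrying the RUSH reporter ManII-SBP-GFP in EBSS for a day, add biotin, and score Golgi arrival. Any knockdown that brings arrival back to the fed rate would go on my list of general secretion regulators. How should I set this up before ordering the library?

My screen assumes that export stays slow generally. Yet after a day in EBSS, this reporter remains delayed while SLF-released ss-DsRed and endogenous ERGIC-53 return to about fed rates. My hits might therefore concern biotin-triggered release or ManII alone, and either is possible. Extra RUSH cargoes would all share that release step. I first need fed and starved measurements of ss-DsRed reaching the Golgi after SLF, and of ERGIC-53 accumulating at new peripheral sites without a trigger. Unless both also slow, I will reframe the screen around this reporter's delay.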